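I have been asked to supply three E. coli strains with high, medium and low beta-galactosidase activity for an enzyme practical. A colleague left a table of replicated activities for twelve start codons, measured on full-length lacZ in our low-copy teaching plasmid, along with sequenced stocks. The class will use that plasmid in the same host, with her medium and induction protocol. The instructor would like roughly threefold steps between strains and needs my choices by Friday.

The table was measured on full-length lacZ, which is exactly the gene the students will assay. The DNA on both sides of the start codon is unchanged, as are the host and growth conditions.

I would hesitate if these numbers came from GFP, or if we were adding a tag to the front of the enzyme. A different coding region can shift a start codon's strength severalfold and reorder the series, probably through mRNA folding or nearby alternative starts. Matching the promoter and ribosome-binding site would not protect me. In that case I would randomize the start on the new gene and screen its output.

Here, any such effects are already included in my colleague's measurements, and a library would only repeat her work. I will take her most active variant and those closest to one third and one ninth of its activity, checking that their replicates are well separated. Then I will streak the three stocks, run the usual rehearsal of the class assay and send the instructor my choices.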